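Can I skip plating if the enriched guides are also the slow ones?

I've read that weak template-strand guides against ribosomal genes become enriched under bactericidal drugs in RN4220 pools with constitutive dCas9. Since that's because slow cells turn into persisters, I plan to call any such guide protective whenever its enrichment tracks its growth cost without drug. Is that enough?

No. Persister formation is only one possible explanation. Your correlation could also appear if the treated pool doubles fewer times, giving slow growers less opportunity to fall behind. The ribosomal shift does occur at similar final densities, and mild rplB knockdown really improves daptomycin survival, but protection depends on the gene and drug.

Pick one or two guides that stand out from your intergenic null and rebuild the strains. Count colonies with and without antibiotic, and call them protective if their treated-to-untreated ratio beats that of a non-targeting control.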